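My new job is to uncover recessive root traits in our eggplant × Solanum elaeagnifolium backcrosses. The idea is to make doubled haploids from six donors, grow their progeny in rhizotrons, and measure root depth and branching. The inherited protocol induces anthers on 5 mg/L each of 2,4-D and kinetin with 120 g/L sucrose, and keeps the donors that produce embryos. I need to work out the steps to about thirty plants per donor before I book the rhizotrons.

I should run a second induction medium beside the inherited one before rejecting any donor. It contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Some lines from this cross that only callus on our medium form embryos on this one, so our selection rule could throw away useful root alleles. I will copy the entire recipe, since nobody has isolated the ingredient responsible.

First I will confirm which anther length has the most vacuolate microspores, expecting 5.5–6 mm. Clearly smaller or larger anthers give no embryos. I will chill buds for 24 hours at 4 °C, surface-sterilise them, and deal each bud's anthers onto both media.

All plates get eight dark days at 35 °C, then 25 °C with 16 hours of diffuse light daily. Subcultures go every 15 days onto R medium, made from 4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Embryos with cotyledons move to the MS recipe minus zeatin riboside.

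I will record embryos and callus separately at one and two months. Embryos take about a month and seedlings six weeks, while callus needs about two months just to emerge. Any callus from inside the anthers is worth keeping, because it can give shoots after another month or two on the zeatin riboside medium.

Regenerants go through flow cytometry, and diploids must have lost nearly all donor marker heterozygosity, or recessives could stay masked. Most plants begin haploid, and many double unaided.

Albinos and failed establishment leave about one acclimatised plant per four to six anthers, suggesting 120–180 anthers per donor. That buys speed, though not necessarily more doubled haploids in the end.

Donors giving more microspore-derived embryos on the new medium will move to it, scaled from my own counts. For the rest, I will keep the old medium and regenerate their callus.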